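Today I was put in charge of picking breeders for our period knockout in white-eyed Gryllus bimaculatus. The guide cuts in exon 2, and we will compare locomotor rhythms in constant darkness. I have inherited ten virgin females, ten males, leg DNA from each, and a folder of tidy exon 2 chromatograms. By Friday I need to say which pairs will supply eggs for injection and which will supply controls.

Most people would align the chromatograms and approve every match. But this strain can already harbor a period deletion spanning exon 2, and heterozygotes read as wild type because only their intact chromosome amplifies. Two carriers could give me controls that behave like knockouts. I don't know whether our colony has it, so I'll run digital PCR on all twenty, comparing exon 2 with a single-copy autosomal reference. Once the assay is validated, ratios near 1 pass and those near 0.5 are out. Any repeated exon 2 blank with a working reference gets logged as a possible deletion homozygote.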